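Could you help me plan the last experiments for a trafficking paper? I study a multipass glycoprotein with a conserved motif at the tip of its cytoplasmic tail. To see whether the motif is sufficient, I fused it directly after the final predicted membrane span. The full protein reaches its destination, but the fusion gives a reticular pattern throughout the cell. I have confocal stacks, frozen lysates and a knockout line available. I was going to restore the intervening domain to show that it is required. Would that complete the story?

Restoring that domain would leave an ambiguity, because it also returns the residues bordering the membrane. A lysine or arginine there helps secure the helix, and its absence can hold a protein in the endoplasmic reticulum (ER) despite an active motif. I would proceed in this order, giving the first two steps priority.

1. Align your fusion with the native protein and see whether the first basic residues past the helix survived. If they did, turn to other causes of misfolding or failed export.
2. If they did not, compare your fusion with a bare truncation, then add the nearest native basic residue to each. Delivery only when residue and motif are together suggests that your original junction concealed the motif's function. Make a matching neutral-residue version to learn whether charge or length matters.
3. Reintroduce any amphipathic helix or lipidation site in additional constructs, so that each contribution can be judged.
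4. Detect everything through a small tag on the opposite end. Fusing a fluorescent protein to the cut can mask retention.
5. Calculate destination intensity divided by whole-cell intensity, removing background from both, and average by biological replicate. Run full-length, ER-resident and untargeted standards. A value between the last two supports escape without demonstrating sorting.
6. Digest lysates with endoglycosidase H, alongside a PNGase F sample as the fully deglycosylated standard. Resistance indicates that protein reached the Golgi, which helps because the imaging ratio cannot resolve ER from nearby surface membrane.
7. Repeat in your knockout line, including every standard, since native protein can make a truncation look more capable than it is.

Any rescue may be partial. The idea rests on one receptor, where anchoring was inferred rather than measured directly. Until you have tested the junction, describe sufficiency as undetermined and mention any missing basic residue as a possible reason for retention.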